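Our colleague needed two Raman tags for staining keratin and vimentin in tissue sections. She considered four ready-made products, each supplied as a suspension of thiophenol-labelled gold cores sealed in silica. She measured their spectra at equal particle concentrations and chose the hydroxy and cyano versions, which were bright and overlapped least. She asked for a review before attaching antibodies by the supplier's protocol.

Her selection is sound. A hydroxy reporter is a concern when it is added to bare citrate gold, where electron-donating thiophenols leave too little charge to keep the particles apart. In that setting, candidates should first be ranked by Hammett σp. Her reporters, however, are already enclosed in finished particles, whose dispersion depends on the outer silica surface. She has no citrate-displacement step to perform. Brightness and band separation are therefore the right criteria, and she can proceed to antibody attachment with the pair she picked.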